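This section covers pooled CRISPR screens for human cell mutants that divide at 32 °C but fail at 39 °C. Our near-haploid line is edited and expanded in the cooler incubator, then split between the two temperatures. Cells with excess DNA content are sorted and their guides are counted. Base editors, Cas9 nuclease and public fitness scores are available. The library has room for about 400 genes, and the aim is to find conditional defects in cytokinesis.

The customary design installs missense edits in essential genes and avoids knockouts, which overlooks genes that become necessary only in the heat. Build the library as follows.

1. Choose genes for their roles in cytokinesis and adjoining processes. Function narrows the field without presuming an unstable protein.
2. Admit genes that public screens call dispensable. Those screens usually run at 37 °C, and two more degrees can change what a cell requires. Admit genes with paralogs too, since relatives may not compensate.
3. Include knockout guides as well as missense edits. This matters most, because total absence of a protein can itself make division temperature-sensitive.
4. Reserve space for conserved residues in essential genes, since heat-labile proteins remain a common source of conditional mutants. The frequency of heat-required genes is poorly known, so let your own hits guide later libraries.
5. Recover individual hits at 32 °C, check for protein, and image them at 32, 37 and 39 °C. A null that fails only when warm and recovers with wild-type cDNA establishes a temperature-dependent requirement.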